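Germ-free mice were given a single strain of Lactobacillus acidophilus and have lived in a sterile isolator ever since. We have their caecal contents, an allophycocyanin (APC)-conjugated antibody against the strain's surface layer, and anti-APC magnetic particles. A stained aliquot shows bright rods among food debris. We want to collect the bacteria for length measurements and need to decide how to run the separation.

Start from how a bacterium reaches the eluate. The magnet retains any object carrying enough beads, together with whatever is attached to it. Once free cells have been washed away:

Eluted bacteria = captured targets + other species bound by antibody + other species attached to targets.

In a mixed community, a specific antibody removes the second term but leaves the third, which also survives column washing. That term is the reason for digesting bead-bound samples briefly with trypsin before loading them.

Both unwanted terms, however, require a second species. These mice began germ-free and received one strain, so the sum reduces to captured targets. Digestion has no foreign bacteria to release, and ordinary capture is appropriate.

Strain out coarse food, stain for 15 minutes at room temperature, and wash. Add 10 µL of particles to 100 µL of suspension and leave for 15 minutes at 4 °C. Wash again, load a conditioned column in the magnet, and rinse three times. Elute off the magnet in 500 µL of buffer and measure the fluorescent rods.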